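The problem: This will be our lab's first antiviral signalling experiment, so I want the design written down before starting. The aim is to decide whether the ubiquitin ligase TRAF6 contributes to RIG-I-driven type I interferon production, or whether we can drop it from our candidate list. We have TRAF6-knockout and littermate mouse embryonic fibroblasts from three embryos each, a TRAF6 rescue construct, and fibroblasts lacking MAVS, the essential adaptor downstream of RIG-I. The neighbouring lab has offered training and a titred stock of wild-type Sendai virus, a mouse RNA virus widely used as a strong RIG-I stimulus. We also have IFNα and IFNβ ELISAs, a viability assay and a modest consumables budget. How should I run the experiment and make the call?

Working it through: Dropping TRAF6 requires a trustworthy negative, so the question is what could make knockout and littermate cells look alike despite a real contribution. Signalling through a MAVS-independent route would be exposed by the MAVS-deficient cells. Embryo variation is addressed by the independent lines, and unequal death by the viability assay. None of these calls for a change.

Sendai virus is harder to clear, because it replicates and manufactures the RNA that RIG-I detects. If knockouts mount a weaker early defence, they may accumulate more ligand and catch up in interferon output. Equal inoculum therefore need not mean equal stimulus. It is also known that Sendai's C and V proteins antagonise interferon responses, and that its potency depends heavily on defective genomes, which an infectious titre does not count. A potent stock could saturate the response and conceal a partial requirement. The MAVS control would look perfect throughout, since no amount of ligand bypasses an essential adaptor. Masking is only a risk, but it falls directly on the decision to discard the candidate.

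Synthetic short 5′-triphosphate double-stranded RNA neither replicates nor encodes antagonists, and it keeps a contagious mouse pathogen away from the colony. Its transfection lipid can stress cells, but lipid-only wells and the viability assay cover that.

The rescue also has side effects. Freshly transfected DNA can induce interferon, and excess TRAF6 signals spontaneously. Rescue should therefore use stable, near-endogenous expression alongside empty vector.

The plan is to transfect all six lines and the MAVS-deficient cells with three RNA doses spanning weak to nearly maximal responses, collecting at about 6 and 16 hours on three occasions. IFNβ is primary, since fibroblast IFNα depends largely on feedback, and the embryo is the unit of replication. A consistent deficit reversed by rescue keeps TRAF6. It can be dropped for fibroblasts if the confidence interval at submaximal doses excludes a preset meaningful loss, such as twofold, while a wide interval leaves it undecided. The call should rest on synthetic RNA, with the Sendai offer declined for now.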